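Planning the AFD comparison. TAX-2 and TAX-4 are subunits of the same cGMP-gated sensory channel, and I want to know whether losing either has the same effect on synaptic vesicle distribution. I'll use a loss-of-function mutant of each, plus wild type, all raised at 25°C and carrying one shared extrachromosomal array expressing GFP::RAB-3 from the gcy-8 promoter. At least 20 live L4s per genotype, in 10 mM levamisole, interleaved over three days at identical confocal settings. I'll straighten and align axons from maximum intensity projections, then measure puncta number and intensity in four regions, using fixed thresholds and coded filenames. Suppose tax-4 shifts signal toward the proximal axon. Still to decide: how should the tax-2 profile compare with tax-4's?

The component most likely to do more than its intended job is the gcy-8 promoter, whose activity depends partly on TAX-2/TAX-4 signalling. Mutants may therefore make less GFP::RAB-3, and fixed thresholds could lose dim puncta. That could distort counts against wild type, but it should affect both mutants similarly. Reversing your comparison would require a substantial expression difference between them. Check soma brightness and express each region as a fraction of total background-subtracted axonal signal.

GFP::RAB-3 also cycles on and off vesicles, so it could shift without them. However, it is a well-established vesicle marker, and a misleading match would require the two subunits to affect vesicles differently while affecting RAB-3 alike, which is unlikely.

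TAX-4 can form channels alone in heterologous cells, whereas TAX-2 cannot, so tax-2 could be milder. Residual channels would need to support substantial signalling, though, and losing either subunit severely impairs AFD temperature responses.

Expect tax-2 to resemble tax-4, with a proximal shift of roughly similar size and comparable changes in puncta number and intensity. Your design can test that as planned, provided the tax-2 allele is a strong loss of function in AFD.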